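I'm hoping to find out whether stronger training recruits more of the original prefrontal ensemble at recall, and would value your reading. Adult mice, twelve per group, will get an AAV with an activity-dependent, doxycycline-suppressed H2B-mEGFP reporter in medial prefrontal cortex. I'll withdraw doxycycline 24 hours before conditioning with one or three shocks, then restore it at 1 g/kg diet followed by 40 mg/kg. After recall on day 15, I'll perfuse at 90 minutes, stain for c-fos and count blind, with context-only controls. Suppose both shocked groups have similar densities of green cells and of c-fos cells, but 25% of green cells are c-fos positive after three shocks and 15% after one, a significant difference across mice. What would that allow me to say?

If this result were misleading despite good controls, the likeliest unseen step would lie between tagging and perfusion, since green cells on day 15 are assumed to represent those active at training. The tag could have faded. However, H2B is incorporated into chromatin and turns over slowly in non-dividing neurons, so it should remain detectable for weeks. Uniform loss would also reduce the number of green cells without changing the proportion that are c-fos positive. Creating this difference would require preferential loss of non-reactivated cells after three shocks, or of reactivated cells after one, which is implausible and unsupported by the similar green densities.

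Alternatively, recall itself could have labelled cells through incomplete suppression, inflating overlap. Doxycycline has been present for two weeks by then, and 90 minutes allows little reporter to accumulate, so this is unlikely to supply ten percentage points. Chance overlap is also a poor explanation, because similar c-fos densities give both groups about the same chance expectation.

The result would support the conclusion that stronger training leads to reactivation of a larger share of the training-tagged prefrontal ensemble at day 15 recall, about 1.7 times as much, without detectably enlarging either the tagged or the recall-active population. Overlap should be reported alongside chance levels and the context-only controls. Showing that these cells cause stronger recall would require manipulating them, but the recruitment question is answered as designed.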